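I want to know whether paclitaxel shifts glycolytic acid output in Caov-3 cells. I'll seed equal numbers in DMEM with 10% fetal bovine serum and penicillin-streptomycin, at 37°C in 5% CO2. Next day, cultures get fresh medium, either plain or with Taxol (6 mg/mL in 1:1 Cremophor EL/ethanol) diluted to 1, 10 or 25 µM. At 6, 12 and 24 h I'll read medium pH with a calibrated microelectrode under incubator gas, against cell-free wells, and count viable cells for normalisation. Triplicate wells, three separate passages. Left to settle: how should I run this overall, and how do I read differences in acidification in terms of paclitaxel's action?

I'll start with what comes along with the drug. The stock is about 7 mM, so 1, 10 and 25 µM paclitaxel bring roughly 0.007%, 0.07% and 0.18% each of Cremophor and ethanol. At the top dose, that is about 30 mM ethanol and nearly 2 mg/mL surfactant. Cremophor at the upper two levels can disturb membranes and mitochondrial function, and its micelles sequester paclitaxel. Meanwhile, paclitaxel's mitotic effect generally saturates well below 1 µM. A trend across these doses could therefore easily reflect vehicle, which plain medium cannot control for.

Next I compare acid production with buffering. At roughly 0.2–0.5 pmol lactate per cell per hour, 200,000 cells in 1 mL add about 1–2.5 mM acid daily. Standard DMEM contains 44 mM bicarbonate, so under fixed CO2 the pH falls only about 0.01–0.03 units. A 30% change in output would be below 0.01 units, comparable to electrode drift, and smaller still at 6 hours.

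Normalisation could mislead me too. Cells that make acid and then die disappear from the final count, inflating apparent output per survivor. That should matter little at 6 hours, but could rival a modest metabolic effect by 24.

I would give every dose its own matched Cremophor/ethanol control, or use paclitaxel powder with constant DMSO at 0.1% or less, and add doses around 10–100 nM. I would measure lactate as the main readout, subtract cell-free values and divide by viable cell-hours, including a count at dosing. The pH can serve as supporting evidence. Differences from plain medium show only the effect of the whole Taxol formulation. I would attribute a shift to paclitaxel only where lactate output differs from matched vehicle, most convincingly before cells start dying.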